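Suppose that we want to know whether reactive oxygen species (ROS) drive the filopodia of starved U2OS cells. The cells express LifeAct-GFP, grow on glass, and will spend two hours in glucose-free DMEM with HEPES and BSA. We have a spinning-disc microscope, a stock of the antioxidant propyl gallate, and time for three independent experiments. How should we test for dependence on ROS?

Begin with the thing to be removed. ROS are a family of molecules, and one member can turn into another. Whenever a reagent disposes of its target by converting it, the experiment adds something as well as taking something away. If the cell responds to the product, the intended inhibitor becomes a stimulus.

Starved cells probably release superoxide, which crosses membranes poorly. Propyl gallate can mimic superoxide dismutase, converting it to H₂O₂, which enters cells and signals. This is the likely reason that 20 µM propyl gallate raises the number of filopodia on starved U2OS cells. Had we simply added it and looked for a fall, we would have wrongly rejected a role for ROS.

We should therefore test H₂O₂ directly. The main comparison is starvation with and without 60 µg/mL catalase, which leaves only water and oxygen. Heat-inactivated enzyme is a sensible control. Next, compare fed cells with and without 0.2 mM H₂O₂ for two hours. If propyl gallate is included, give it to fed cells, starved cells, and starved cells with catalase, matching the ethanol throughout. Score number separately from length.

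Mediation by H₂O₂ is supported if catalase suppresses the response and added peroxide reproduces it. A rise with propyl gallate that catalase cancels strengthens that conclusion.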